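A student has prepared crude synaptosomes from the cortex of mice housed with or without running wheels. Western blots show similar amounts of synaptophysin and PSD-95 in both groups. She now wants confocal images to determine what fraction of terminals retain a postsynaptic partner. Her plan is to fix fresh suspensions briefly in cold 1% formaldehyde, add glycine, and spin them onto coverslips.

Suspended synaptosomes can stick together and mimic synapses.

**Why change her fixative?** Formaldehyde itself clumps them, even when brief, cold and quenched.

**What should she do instead?** She should fix in PBS with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes, then quench with glycine. The negatively charged particles attach to polylysine-coated glass without spinning or surface crosslinking.

**Can she then trust the pairs?** Unfixed synaptosomes also aggregate, so she should minimize pelleting and delays, and mix separately dyed aliquots before processing. Two-color particles suggest aggregates.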